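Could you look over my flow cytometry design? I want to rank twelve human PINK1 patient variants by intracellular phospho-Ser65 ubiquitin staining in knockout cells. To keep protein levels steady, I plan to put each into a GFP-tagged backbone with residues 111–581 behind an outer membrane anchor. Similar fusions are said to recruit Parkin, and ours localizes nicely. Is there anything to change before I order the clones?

Yes, build the variants in full-length PINK1. Your anchored backbone may give no detectable phospho-ubiquitin even when unmutated and depolarized, making every variant look dead. Activation appears to need engagement with the TOM complex, which anchoring bypasses.

If you need a fusion, use the HSP60 presequence and retain everything from Ile111. The predicted 111–135 helix packs against the C-terminal extension and supports TOM association.

Before ordering, compare wild type, D384A and both unmutated fusions at controlled expression. Give vehicle or 10 µM CCCP for three hours. Alongside cytometry, blot for OPA1 cleavage, basal PINK1 cleavage, mitochondrial PINK1 and phospho-Ser228. Normalize abundance and phosphorylation to a mitochondrial marker, then to depolarized wild type.

Among variants lacking phospho-ubiquitin, normal accumulation and phospho-Ser228 suggest a substrate recognition defect. Reduced accumulation without phospho-Ser228 suggests a catalytic or helix interface defect.

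Do run that pilot, because reports from other labs are mixed and my concern rests on blots of a single anchor in one cell background. If your backbone gives signal, titrate it and compare staining with Parkin recruitment, which feedback may amplify.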